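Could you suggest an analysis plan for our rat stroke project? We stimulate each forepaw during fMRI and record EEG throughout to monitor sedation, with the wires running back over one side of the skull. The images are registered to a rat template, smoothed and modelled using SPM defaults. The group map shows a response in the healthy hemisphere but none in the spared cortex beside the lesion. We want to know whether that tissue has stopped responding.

Begin by finding out whether SPM analysed that tissue at all. EEG wiring may darken the image beneath it, and voxels must stay above 80% of global intensity to be modelled. A single rat can erase the region from the group result.

1. Lay every rat's mask, and the group mask, over the structural scans. Measure how much spared cortex each contains.
2. Look for shadows along the wire route in the mean functional images. Use the structural scans to distinguish these from injury.
3. If intensity and coverage are intact, proceed without correction.
4. If viable cortex is dim and excluded, multiply each rat's smoothed volumes by G / M, where M is its mean image and G is the mean of all rats' M. Leave out the lesions and near-zero voxels.
5. Fit the individual and group models again. Identical wiring may produce a shared shadow that rescaling cannot lift, in which case relax the intensity cutoff and provide a rat brain mask.
6. Verify coverage, compare temporal signal-to-noise across hemispheres, and plot responses against 1 − M / G. Evidence for rescaling is slight, and a flat plot from a few rats offers limited comfort.

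If the signal remains unusable, describe that cortex as not assessable.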